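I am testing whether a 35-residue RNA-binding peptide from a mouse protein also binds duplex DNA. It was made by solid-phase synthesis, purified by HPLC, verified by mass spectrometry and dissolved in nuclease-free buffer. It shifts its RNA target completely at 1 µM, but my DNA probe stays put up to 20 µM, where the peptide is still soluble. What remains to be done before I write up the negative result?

Repeat the DNA titration with the RNA target as a positive control on the same gel, using one peptide dilution series and the same binding buffer. That establishes that the material was active under the very conditions in which DNA failed to shift.

A missing shift can mislead when an RNA-binding protein comes from bacteria, because cellular RNA can follow it even through SDS gel purification and obscure DNA binding. Your peptide was assembled chemically, and its stock has never met cellular RNA. An RNase pretreatment would have nothing to remove, so read your gel in the ordinary way.

Keep the two probes at equal, low molar concentrations, include a lane without peptide for each, and cover the range up to 20 µM. Quantify free probe as well as any retarded band, since unstable complexes may only smear, and inspect the wells for trapped material.

If the result holds, report no detectable binding to this duplex up to 20 µM under your conditions. Other DNA sequences and the full-length protein could behave differently.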